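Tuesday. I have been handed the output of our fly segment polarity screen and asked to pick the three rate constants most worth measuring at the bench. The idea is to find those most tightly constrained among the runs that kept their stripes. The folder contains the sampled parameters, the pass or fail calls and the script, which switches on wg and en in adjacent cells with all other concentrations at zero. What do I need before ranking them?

A quick ranking could favor constants that merely help CN accumulate before WG turns on en in the wrong cells. Embryos already express ci and ptc by then, so that race is artificial, and it may discard most workable sets. For each draw, I will root-find the single-cell steady state of ci, CI, CN, ptc and PTC without EN or HH. Those values go into every cell except the en cells, which keep zeros. I cannot tell yet how far the ranking will move, so I will rerun and compare both versions.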